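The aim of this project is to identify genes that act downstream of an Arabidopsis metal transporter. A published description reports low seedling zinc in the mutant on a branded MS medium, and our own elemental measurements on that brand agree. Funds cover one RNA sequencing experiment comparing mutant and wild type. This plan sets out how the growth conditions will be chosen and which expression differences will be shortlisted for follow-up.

The shortlist depends on what produces the zinc deficit. Branded MS can include citrate (50 µM is possible), an addition to the standard recipe that can diminish seedling iron and expose genotype differences in zinc. Sequencing on that brand alone could mistake conditional responses for constitutive ones. Because the supporting evidence is limited, we will check our mutant first.

1. We will obtain the brand's complete formulation and prepare standard MS from its component salts, using citrate-free supplements.
2. Both genotypes will grow on that base with 0, 50 and 100 µM citrate, and on the brand, all at pH 5.7.
3. Each combination will yield at least three day-10 pools of about 200 seedlings for metals, with matching tissue frozen for RNA.
4. We will estimate mutant-to-wild-type metal ratios, test the genotype-by-citrate term and ask whether the brand's citrate level reproduces its deficit.

If ratios are stable, we will sequence baseline samples. If they depend on citrate, we will sequence both genotypes with and without it, shortlist genes by that interaction and report them as conditional candidates.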